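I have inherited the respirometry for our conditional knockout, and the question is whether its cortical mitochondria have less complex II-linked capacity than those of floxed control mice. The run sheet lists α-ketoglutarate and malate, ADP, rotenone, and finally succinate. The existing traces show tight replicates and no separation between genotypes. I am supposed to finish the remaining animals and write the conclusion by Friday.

I cannot call these capacities equal yet. Despite rotenone, the α-ketoglutarate added earlier can cut succinate respiration by some two fifths or more, enough to conceal a modest deficit. It probably favours oxaloacetate, which inhibits complex II, whereas glutamate clears it. I will start the remaining preparations on 10 mM glutamate and 2 mM malate, keep the later additions, and compare genotypes on those plateaus. Since the evidence is slim, I will run the old recipe alongside to check for suppression. The inherited traces get labelled with their substrates and flagged as possibly inhibited.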